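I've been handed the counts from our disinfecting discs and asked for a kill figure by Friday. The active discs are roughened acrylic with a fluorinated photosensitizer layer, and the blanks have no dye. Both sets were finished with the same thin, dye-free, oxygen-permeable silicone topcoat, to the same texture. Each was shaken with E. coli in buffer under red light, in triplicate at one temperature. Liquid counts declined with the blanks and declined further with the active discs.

Ordinarily I'd subtract the blank, which fails if the dye layer changes what bacteria touch. An exposed fluorinated coating can all but stop adhesion to rough plastic, making the blank's loss too big a correction and the kill too small.

Here, though, both sets present the same silicone with the same texture. Sticking should be equal, so the blank is a fair baseline. I'll work out log10(initial/final) for each flask, subtract the blank mean from the active mean, and send that difference, with its uncertainty, as the photosensitized kill.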